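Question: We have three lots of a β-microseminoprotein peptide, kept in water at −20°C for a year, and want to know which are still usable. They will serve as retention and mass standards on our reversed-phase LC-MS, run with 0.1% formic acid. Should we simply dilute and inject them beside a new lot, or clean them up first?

Best answer: Judging old stock by one test can mislead, because something picked up in storage may silence a molecule without damaging it. These peptides can stop killing Candida after time in the freezer, probably because trace calcium binds them, which is why a lot that fails a killing assay needs retesting with equimolar EDTA against EDTA alone.

That mistake requires a test of biological activity, though. Your standards only need to be chemically intact, and you are measuring that directly. A peptide that has merely been silenced will still give its expected ion.

So dilute and inject, with blanks between lots. Keep those whose mass, retention time and purity match the new material.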